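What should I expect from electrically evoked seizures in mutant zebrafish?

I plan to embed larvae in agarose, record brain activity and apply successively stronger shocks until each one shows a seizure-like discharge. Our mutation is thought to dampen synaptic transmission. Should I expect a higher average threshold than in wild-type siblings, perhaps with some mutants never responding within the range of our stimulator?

Best answer: A quick average that scores silent larvae at or above your maximum would treat an unmeasured threshold as a high one. You may well get more silent mutants, but each will have been through your entire sequence.

This matters in adult Drosophila. With AP-2µ knocked down throughout the nervous system, few flies seize when the steps run from 5 to 30 V, whereas most do when they run from 20 to 30 V. Some other genotypes respond about equally either way. The probable cause is the schedule as a whole, since starting low adds weak trains, time mounted and monitoring pulses together.

For zebrafish, treat this as a risk to check. Randomly allocate separate larvae of each genotype to your full series or to its upper steps alone, with the same maximum and rests, on the same days. If thresholds are fixed, expect similar fractions to seize by the maximum. If skipping the lower steps raises that fraction, report that the outcome depends on the schedule and leave the silent larvae without threshold values.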